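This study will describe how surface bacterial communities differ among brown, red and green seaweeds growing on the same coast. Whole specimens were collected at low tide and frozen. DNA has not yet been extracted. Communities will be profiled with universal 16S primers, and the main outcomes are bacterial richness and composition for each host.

Universal primers also amplify chloroplasts, so host cells damaged during sampling will consume reads. We will therefore avoid swabbing and homogenization, which rupture them, and bead-beating kits, which can increase carryover.

Thawed pieces totalling 1.5–5 g, without holdfasts or growth zones, will be shaken in sterile phosphate-buffered saline with 1% BFR Peroxyvir, a detergent–enzyme mix (two hours, 25 °C, 180 rpm). After a clearing spin (300 × g, 15 minutes), bacteria will be pelleted from the supernatant (10,000 × g, 10 minutes, 4 °C).

Because support comes from few species, with no clear benefit in green algae, we will pilot triplicates of each host with the bead-free GeneJET Genomic and QIAamp Fast DNA Stool kits, alongside sequenced blanks. We will choose one kit by bacterial read count, taxa shared across replicates and chloroplast fraction, f. Yield will not decide, since purity matters more for kelp. Extracts that amplify only when diluted will be purified further.

Depth will equal desired bacterial reads divided by (1 − f), and red algae may lose over a third. Without a mock community, we will make no claim about accuracy.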